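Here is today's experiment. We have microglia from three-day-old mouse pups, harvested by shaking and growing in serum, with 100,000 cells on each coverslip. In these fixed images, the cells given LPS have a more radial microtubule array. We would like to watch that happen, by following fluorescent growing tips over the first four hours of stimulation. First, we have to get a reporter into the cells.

Your instinct may be mRNA, or an exotic capsid and a week's patience. These particular cultures generally need neither, because plain AAV-DJ transduces them quickly. Use a single-stranded CBh vector encoding your plus-tip reporter, at fifty thousand genomes per cell. Here, that means five microliters of a 10^12-per-milliliter stock. Two days later, add LPS and film. Expect a modest, uniform signal, just right for comets, with no measurable inflammatory marker increase from the vector itself. Not every lab finds this, so first check labeling and inflammatory genes on virus-only coverslips.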